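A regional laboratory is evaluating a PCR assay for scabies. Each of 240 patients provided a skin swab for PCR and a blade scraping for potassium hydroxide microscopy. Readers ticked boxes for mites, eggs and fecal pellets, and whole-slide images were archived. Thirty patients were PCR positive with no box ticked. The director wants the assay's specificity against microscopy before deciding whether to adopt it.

Specificity is calculated among reference negatives, so start with how a slide becomes negative. The blade may miss the infestation. It may also collect mites but sever them, or lift eggs that have already hatched. If readers pass over these remains, a correct PCR result becomes a "false positive".

It follows that the reference must include broken material. Have trained readers, blind to PCR, rescore all 240 images for five separate findings:

1. Mites with mouthparts and most of the body.
2. Eggs with complete shells.
3. Detached mouthparts, legs or body pieces.
4. Split shells, shell halves, slivers or scraps.
5. Piled pellets, agreed by two experienced readers if found alone.

Any accepted finding makes a reference positive. Then specificity = PCR-negative patients with none of the five ÷ all patients with none of the five.

Repeat using only mites, eggs and pellets, and again without accepting slivers or scraps alone, since these mimic artefacts. Only rereading can show how many of the thirty change sides. Those remaining could still have scabies that the blade missed.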